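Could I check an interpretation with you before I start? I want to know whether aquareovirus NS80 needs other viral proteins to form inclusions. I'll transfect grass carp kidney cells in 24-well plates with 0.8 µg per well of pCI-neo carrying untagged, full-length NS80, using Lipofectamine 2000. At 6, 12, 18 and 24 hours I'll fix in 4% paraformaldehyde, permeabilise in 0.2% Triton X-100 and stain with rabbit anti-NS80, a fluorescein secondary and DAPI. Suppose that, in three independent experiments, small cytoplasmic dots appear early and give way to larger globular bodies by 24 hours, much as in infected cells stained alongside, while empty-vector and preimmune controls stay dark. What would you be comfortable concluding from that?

Let me see. The dark controls tell you the staining is NS80, it's the only viral protein in those cells, and there's no tag to make it cluster. I do ask myself whether protein made from a plasmid could simply be misfolding into lumps. But then I'd expect irregular clumps, or one aggresome beside the nucleus, mainly once a lot had accumulated. You'd be seeing dots early, while levels are still low, and then globular bodies that develop as they do in infection, in cells from the natural host. Misfolding would have to mimic that whole course. Besides, NS80 is the counterpart of mammalian reovirus µNS, which builds inclusions on its own, so ordinary self-assembly is much the likelier explanation.

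With that pattern in three independent experiments, I'd be comfortable concluding that NS80 needs no other viral protein to form inclusions in these cells. It is sufficient to make cytoplasmic bodies resembling those in infection, starting as small dots and becoming large globules by 24 hours.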